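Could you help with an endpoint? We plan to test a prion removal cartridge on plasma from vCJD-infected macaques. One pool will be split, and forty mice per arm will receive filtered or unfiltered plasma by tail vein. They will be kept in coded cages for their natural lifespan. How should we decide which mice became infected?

Differences between donors would usually be the first concern, but splitting one pool takes care of that.

I would think harder about reducing a variable disease to a yes or no. Any test keyed to one presentation reports the others as nothing. Certain amyloid dyes, for instance, light up plaque cores in one inherited prion disease and leave them dark in another, possibly because the protein folds differently.

Your narrow test would be the customary brain and spleen blot for protease-resistant prion protein (PrP). After intravenous blood products, especially plasma, some mice have abnormal PrP detectable only by spinal cord immunohistochemistry, including old ones that look well. Others have transmissible disease with none detectable. If such cases get past your cartridge, blots will flatter it.

Record limb and tail weakness, and collect brain, spleen and whole cord from every mouse, including age-matched controls given uninfected plasma. Blot frozen brain and spleen, immunostain fixed portions of all three tissues, and grade lesions blind. Call abnormal PrP anywhere infection, and unexplained signs or lesions suspected disease. Then calculate protection for blot positives, for all infected mice, and for infected plus suspected mice.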